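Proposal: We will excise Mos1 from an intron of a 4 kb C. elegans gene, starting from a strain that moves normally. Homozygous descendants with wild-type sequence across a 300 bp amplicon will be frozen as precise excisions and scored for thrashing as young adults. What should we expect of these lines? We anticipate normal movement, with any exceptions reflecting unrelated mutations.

Review: That prediction treats the place where DNA is cut as the only place where it can change. If repair also makes errors at a distance, as it probably can, a local test will overcount perfect restorations. Most of this gene lies outside your amplicon, so a sluggish line could be a real allele that you would dismiss.

I can't say whether Mos1 does this. My concern comes from limited evidence in flies, where remnant-free P-element excisions can harbour indels of a few bases 1–2 kb from the site.

Please add overlapping sequencing of the complete gene and promoter, including no less than 2 kb on each flank, whatever the band sizes. Run the parental Mos1 strain alongside, because the reference genome cannot distinguish new lesions from strain variants. Reconfirm differences by independent PCR, and withhold both "precise" and "unrelated" until those reads are in.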